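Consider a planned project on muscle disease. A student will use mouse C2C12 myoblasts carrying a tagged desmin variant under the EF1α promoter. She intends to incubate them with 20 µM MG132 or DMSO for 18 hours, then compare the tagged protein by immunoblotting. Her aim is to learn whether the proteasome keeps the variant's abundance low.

Question 1: What must she measure alongside the protein, and why?

She needs transgene mRNA from every blotted condition, using DNase treatment followed by RT-qPCR. Constitutive expression can falter: chicken LMH cells given 50 µM MG132 for 24 hours lose much of their CMV-driven serum amyloid A protein, and its mRNA falls too. Whether her promoter and cells share this response is uncertain, so she starts by checking.

Question 2: Would an unchanged housekeeping transcript be enough?

No. An endogenous message can persist while the transgene's declines. She should measure the tagged desmin transcript itself, and view raw reference Ct values at matched RNA input in case both decrease.

Question 3: Suppose that her transcript and band both weaken. What follows?

Proteasomal degradation is neither demonstrated nor ruled out, since reduced synthesis could conceal stabilisation. She should first try 1–10 µM for 2–8 hours, looking for polyubiquitin buildup with viability and mRNA intact. If no condition delivers all three, she should determine turnover with a short chase.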